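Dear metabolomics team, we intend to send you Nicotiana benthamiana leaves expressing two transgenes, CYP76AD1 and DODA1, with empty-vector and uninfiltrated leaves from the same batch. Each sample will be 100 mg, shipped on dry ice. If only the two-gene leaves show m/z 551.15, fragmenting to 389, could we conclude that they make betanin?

Dear colleagues, most reviewers would ask whether infiltration alone produces the ion, but your empty-vector leaves cover that. Our concern is that the name would rest entirely on size. Different routes can yield molecules of equal size, which then pass for the anticipated product. Transcription assays suffer from this when an RNA that starts late and overruns its stop matches the length of one that starts early, suggesting a start site that may never be used.

Your masses would likewise indicate betanidin carrying a sugar, without revealing where it sits. Glucose at position 5 gives betanin, while position 6 gives gomphrenin I, and even their absorbance near 538 nm agrees. You could end up crediting the leaf with a reaction that it scarcely performs.

So you could claim only a betanidin glycoside. With no glucosyltransferase supplied, gomphrenin I is actually the leading candidate, probably made by a host enzyme, although the evidence is sparse. Please send standards of both, using beetroot for betanin and Gomphrena globosa flowers for gomphrenin I. We will check that they resolve on a 20-minute C18 gradient and assign your product by retention time.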